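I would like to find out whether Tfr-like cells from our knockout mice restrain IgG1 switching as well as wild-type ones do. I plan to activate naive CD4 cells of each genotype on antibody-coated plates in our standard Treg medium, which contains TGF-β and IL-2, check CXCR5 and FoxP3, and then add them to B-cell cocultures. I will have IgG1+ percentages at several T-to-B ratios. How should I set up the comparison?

As planned, you would mostly be comparing ordinary induced Tregs and calling the result a Tfr phenotype, because added IL-2 suppresses CXCR5. Swapping in IL-6 and IL-21 would lose nearly all FoxP3 instead.

Give both genotypes 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4 at seeding, with no further cytokines. Wild-type cultures should be about 40% CXCR5+FoxP3+ on day 3.5, and such mixed cultures do suppress IgG1 switching. The knockout's yield may differ, so measure it. Start your cocultures from these preparations, and report each one's double-positive fraction beside its suppression.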